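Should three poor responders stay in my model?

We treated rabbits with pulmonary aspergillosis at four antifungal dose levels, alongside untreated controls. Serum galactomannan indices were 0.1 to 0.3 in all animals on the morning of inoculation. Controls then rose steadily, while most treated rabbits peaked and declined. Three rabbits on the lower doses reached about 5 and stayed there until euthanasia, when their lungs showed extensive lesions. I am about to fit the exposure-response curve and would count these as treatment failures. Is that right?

Yes, keep them as failures. A persistently high index is misleading when a rabbit was already positive before infection, because that background can hide a response. All your animals were below 0.5 on the morning of inoculation. These three rose afterward, and their lungs support uncontrolled disease. Removing them would make the lower doses look better than they were.

Go ahead with every rabbit. Fit a linked pharmacokinetic-pharmacodynamic model to obtain individual exposures, final indices, and areas under the index curve. Then fit each of the two responses to E = E0 − Emax × X^H/(X50^H + X^H). In this equation, E0 is the response without treatment, Emax is the largest reduction, X is exposure, X50 is the exposure giving half that reduction, and H sets the steepness.

Use each rabbit's estimated exposure, since these three may have had less drug in circulation than their groupmates. Take the exposure measure from dose fractionation, and set your target by comparison with the effect of a licensed antifungal at human exposures.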